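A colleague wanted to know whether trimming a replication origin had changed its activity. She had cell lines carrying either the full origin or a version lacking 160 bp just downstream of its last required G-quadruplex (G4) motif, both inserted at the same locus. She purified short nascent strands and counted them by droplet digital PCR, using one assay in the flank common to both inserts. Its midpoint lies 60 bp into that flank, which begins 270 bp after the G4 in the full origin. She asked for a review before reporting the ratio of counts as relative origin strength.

The ratio cannot yet be read as strength. Her assay sits 330 bp from the G4 in the full origin but only 170 bp from it in the trimmed one. Nascent strand abundance forms a peak even when the strands are a kilobase long, and a move of this size can change the signal about twofold, flattering the shorter origin. Digital PCR counts accurately, but it still counts only the molecules covering one spot. She should compare the origins at the same distance from the G4, even though this takes a second assay.

1. Set zero at the 3′ end of the last required G4 and count downstream along the G-rich strand.
2. Choose a distance, D, that gives an insert-specific amplicon in both lines, always measuring to the midpoint. Her existing 330 bp is workable.
3. With L bp between the G4 and the flank, place the midpoint D − L bp into the flank. The full origin keeps its assay at 60 bp. The trimmed origin has L = 110 and needs one at 220 bp. Match the distances within about 20 bp.
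4. Calibrate each assay on genomic DNA from the corresponding line. Express enrichment relative to a strong endogenous origin in the same preparation, allowing for copy number, and measure background about 5 kb away.
5. Run both assays on both constructs, in at least two independent clones each, and plot enrichment against distance from the G4. Add positions to obtain several matched distances. Overlapping profiles suggest equal strength, while a consistent gap supports a real change.

If the trimmed profile shifts or broadens, initiation may no longer be anchored to the motifs, and no single assay can rank the origins. Replication timing offers a useful but imperfect check. The twofold figure rests on little evidence, so she should measure her own profiles and not divide her counts by two.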